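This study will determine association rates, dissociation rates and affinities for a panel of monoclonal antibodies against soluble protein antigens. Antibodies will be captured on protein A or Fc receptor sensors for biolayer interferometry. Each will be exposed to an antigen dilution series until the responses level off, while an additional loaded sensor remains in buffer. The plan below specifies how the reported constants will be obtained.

Standard practice subtracts the buffer sensor, which assumes that free and antigen-bound antibodies leave the surface equally fast. Some leave faster once bound, so a level response can conceal continuing binding and loss, however stable the reference.

Every pair will therefore be screened before kinetics. Equally loaded sensors will enter the highest antigen concentration, an irrelevant protein and buffer, and antigen will also be run against an irrelevant antibody. Acquisition will extend well past the plateau, up to two hours on protein A. Five to ten minutes can suffice on Fc receptors, although the evidence there is thin, so ambiguous runs will be extended.

An antigen-specific raw decline that outpaces the reference will flag release, even if the trace stays above it. Flagged antibodies will be measured covalently attached to amine-reactive sensors. Unflagged pairs will retain ordinary subtraction, with long runs accepted only when covalent attachment yields matching shapes and constants. No pair will be exempted by isotype, since the constant region alone does not predict release and its prevalence is unknown.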